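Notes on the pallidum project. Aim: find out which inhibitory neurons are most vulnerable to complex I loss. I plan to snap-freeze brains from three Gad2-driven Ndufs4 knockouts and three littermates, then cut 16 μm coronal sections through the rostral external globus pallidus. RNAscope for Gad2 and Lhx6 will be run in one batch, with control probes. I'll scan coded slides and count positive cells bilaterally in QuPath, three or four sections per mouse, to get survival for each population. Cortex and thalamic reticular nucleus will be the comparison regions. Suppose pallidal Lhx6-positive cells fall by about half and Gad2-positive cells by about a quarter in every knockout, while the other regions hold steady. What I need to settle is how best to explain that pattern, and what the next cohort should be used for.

I'll start with the arithmetic. Lhx6 cells make up roughly a third to a half of pallidal GABAergic neurons, so losing half would remove about 17–25% of Gad2 cells. One vulnerable population could explain nearly both declines.

What else differs between knockout and control? Stressed neurons might lose transcripts while surviving. Batch staining and steady counts elsewhere wouldn't cancel that, because the stress is local. Lhx6 could plausibly slip below threshold, but explaining everything this way requires a quarter of the neurons to lose detectable Gad2 too. That transcript is abundant and RNAscope is sensitive, so it would take near-complete silencing. I think that is less likely than real loss, although dimming could inflate the Lhx6 figure. I'd check whether puncta per remaining cell slide towards the cutoff.

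The knockout pallidum might also shrink or swell, distorting density. That would affect both markers about equally, so it can't readily explain their different declines. I'd still report counts and area at matched levels.

My best reading is preferential loss of pallidal Lhx6 neurons, with other inhibitory neurons relatively spared. I'd check in the existing images that Gad2-positive, Lhx6-negative counts hold steady. I'd use the next cohort to confirm death and establish its timing, sampling before and after symptom onset with a permanent Cre-dependent reporter in both genotypes, stereological neuron counts and a degeneration stain. Adding Pvalb and Npas1 would refine the subtype. Disappearing reporter-positive neurons would confirm loss, whereas preserved numbers would mean marker silencing.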